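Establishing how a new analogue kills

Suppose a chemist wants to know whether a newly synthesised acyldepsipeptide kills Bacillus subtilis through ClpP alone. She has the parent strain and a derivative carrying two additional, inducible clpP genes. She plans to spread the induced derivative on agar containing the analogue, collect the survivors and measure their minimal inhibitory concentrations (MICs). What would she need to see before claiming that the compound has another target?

Sequence all three clpP copies and their promoters in survivors from every resistance class before making that claim. Survival alone does not support it. In an engineered B. subtilis strain with two extra copies, acyldepsipeptide resistance still arises at roughly the single-copy frequency, about one per million cells, and each clone has just one copy mutated. Multiplying three per-copy frequencies therefore greatly underestimates the ClpP mutants. The likely reason is that defective subunits trap normal ones in inactive complexes.

A modest MIC is no better evidence. The drug induces the native copy, which then far outproduces both added copies together. Native-copy mutants are highly resistant, whereas added-copy mutants have much lower MICs that remain far above the parent's.

Before a large selection, plate independent cultures of both strains on the analogue at the same multiple of each strain's MIC. Similar colony counts per viable cell mean the additions are not masking resistance. Assess dosage by comparing ClpP levels with and without inducer and analogue. Count each survivor as a ClpP mutant until its sequences show otherwise.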